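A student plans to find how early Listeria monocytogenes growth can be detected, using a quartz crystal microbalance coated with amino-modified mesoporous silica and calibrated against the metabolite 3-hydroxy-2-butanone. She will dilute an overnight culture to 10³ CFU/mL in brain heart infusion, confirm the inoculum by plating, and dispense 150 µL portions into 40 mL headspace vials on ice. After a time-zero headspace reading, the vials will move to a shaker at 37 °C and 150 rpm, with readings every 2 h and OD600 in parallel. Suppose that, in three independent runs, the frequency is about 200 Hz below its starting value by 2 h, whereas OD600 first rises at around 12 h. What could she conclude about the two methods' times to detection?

A quartz microbalance responds to any adsorbed mass, and amino-modified silica readily takes up water. Warming broth from ice to 37 °C raises its water vapour pressure roughly tenfold and releases broth volatiles, lowering the frequency even without bacteria. Each vial starts with only 150 cells, reaching perhaps a thousand by 2 h, far too few for their metabolite to plausibly explain 200 Hz.

She therefore cannot conclude that the sensor detects growth ten hours before OD600. The early shift almost certainly reflects warming broth, which would recur in every run. She should run identically handled sterile broth vials, take baselines after equilibration at 37 °C, and define detection as the first sustained divergence from those blanks.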